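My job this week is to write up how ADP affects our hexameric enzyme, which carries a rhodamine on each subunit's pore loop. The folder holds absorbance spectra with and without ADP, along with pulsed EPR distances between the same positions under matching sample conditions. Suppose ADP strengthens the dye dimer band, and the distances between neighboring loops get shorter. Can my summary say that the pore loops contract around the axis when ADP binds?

I should ask what the word "contract" would rest on. If I had only the spectra, I could not justify it. Rhodamines must line up face to face as well as touch to form H-dimers, and more stacking can accompany greater separation. That happens in detergent-solubilized, single-tryptophan KcsA heavily labeled with tetramethylrhodamine at its inner gate: acid moves the sites apart while the dimer band grows. The reversal isn't established for an enzyme like ours, but with dyes able to touch in both states, I would allow for either direction until I had other evidence.

Here I have that evidence. The EPR distances concern the same positions under matching conditions, and they do not depend on how rhodamines stack. If they shorten with ADP, the sites approach, and I need no additional fluorescence experiment to decide the matter.

I'll cite the distances for the direction, present the stronger dimer band as an accompanying marker of the ADP-bound state, and report the contraction.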